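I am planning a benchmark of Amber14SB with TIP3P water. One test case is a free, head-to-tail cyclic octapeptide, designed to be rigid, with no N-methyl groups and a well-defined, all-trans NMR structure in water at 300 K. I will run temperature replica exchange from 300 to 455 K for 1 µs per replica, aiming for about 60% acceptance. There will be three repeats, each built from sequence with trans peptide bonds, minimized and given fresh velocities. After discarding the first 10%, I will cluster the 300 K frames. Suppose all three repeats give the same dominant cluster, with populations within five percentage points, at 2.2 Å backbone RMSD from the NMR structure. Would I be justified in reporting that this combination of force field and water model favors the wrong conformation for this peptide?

A backbone RMSD of 2.2 Å is large for a ring of eight residues, so you would probably be looking at a different fold. NMR models can blur several conformers together, but a well-defined structure of a rigid design makes that less worrying, and your solvent and temperature match the experiment.

To blame the force field, though, you need the populations to reflect free energies. Did the simulations ever have the chance to compare the two folds? In a small closed ring, changing the turn pattern requires several torsions to move together while hydrogen bonds break, and that can remain slow even at 455 K. Your three repeats are built and minimized in the same way, so they probably begin in the same basin. Fresh velocities are forgotten within picoseconds, whereas the ring conformation may persist throughout the run. All three could settle into the nearest accessible fold and agree within five points without ever visiting the NMR structure.

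The other safeguards do not exclude this. An acceptance of 60% shows that neighboring temperatures have overlapping energy distributions, but replicas can travel the whole ladder without changing shape. Discarding 100 ns removes only relaxation faster than that. A microsecond may well be enough, yet a trapped simulation and a faulty force field could give exactly the same clustering result. In the first case, you would be penalizing a model that might actually prefer the experimental fold.

Starting from that fold separates the explanations. If it drains into your 2.2 Å cluster and the populations match, the model really does disfavor it. If each start keeps its own fold, sampling is incomplete and neither set of populations can be trusted.

So the report would not yet be justified, and I cannot predict which way the test will fall. Add a matching replica exchange run with every replica started from the NMR structure, check that the peptide bonds stay trans in both sets after heating, and report a wrong preference only if both converge on the same non-native ensemble.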